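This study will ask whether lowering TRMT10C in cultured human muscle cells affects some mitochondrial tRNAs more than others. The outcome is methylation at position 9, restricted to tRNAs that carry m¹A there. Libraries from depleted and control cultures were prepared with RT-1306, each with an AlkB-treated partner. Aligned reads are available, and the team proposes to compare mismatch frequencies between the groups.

We will analyze the existing libraries as proposed. Enzyme choice would need revisiting if performance at m¹A were being used to justify mapping another base, such as m³C, for which ProtoScript II is a sensible default. Every site in this analysis is m¹A, so RT-1306 is serving the purpose for which it was evolved. For each tRNA, we will divide non-A calls at position 9 by coverage, verify that AlkB lowers this rate, and report the relative change after depletion together with its variation among replicate cultures.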